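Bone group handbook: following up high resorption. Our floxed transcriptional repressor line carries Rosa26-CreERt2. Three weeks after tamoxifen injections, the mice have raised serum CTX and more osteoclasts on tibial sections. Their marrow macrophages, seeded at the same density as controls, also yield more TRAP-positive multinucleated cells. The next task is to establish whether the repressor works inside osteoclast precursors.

1. Start again with uninjected floxed mice, both Cre-positive and Cre-negative. This matters most, because a mutant body can prime or enrich precursors enough to explain the entire culture result. Matching seeding density cannot undo that.
2. Divide each donor's macrophages between vehicle and 300 nM 4-hydroxytamoxifen for 72 hours, so both arms share one history. Adjust for deletion and viability.
3. Check loss by immunoblot or genomic qPCR, since reporters can exaggerate it.
4. Differentiate in M-CSF and RANKL, including a submaximal dose because saturation hides increases. Keep M-CSF-only wells as negative controls.
5. Score TRAP-positive multinucleated cells, secreted TRAP and hydroxyapatite resorption to cover both formation and function.
6. Calculate treated minus vehicle for each genotype, then subtract the Cre-negative value from the Cre-positive value to remove drug effects.
7. Compare the confidence interval with the increase from injected mice. Reproducing it supports an intrinsic role. A tight interval around zero favours other cells, although earlier progenitors and signals missing from culture remain untested. Follow up with lineage-restricted Cre lines.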